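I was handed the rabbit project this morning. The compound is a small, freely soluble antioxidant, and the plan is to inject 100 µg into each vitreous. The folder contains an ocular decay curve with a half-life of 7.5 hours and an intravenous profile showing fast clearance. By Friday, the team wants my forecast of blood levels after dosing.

Neither curve tells me when drug from the eye reaches blood. Joining them directly gives an early peak, but a slow intervening stage could roughly halve it and postpone it to 10–24 hours.

I'll simulate 200 µg both ways, directly and through a transit compartment draining at one-third to three times the vitreal rate. Labs disagree about the delay, so I need our own check: dense samples from 30 minutes through 24 hours, with a tail to 48. Then I'll fit the transit rate to those plasma values, keeping the vitreal and systemic rates locked.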